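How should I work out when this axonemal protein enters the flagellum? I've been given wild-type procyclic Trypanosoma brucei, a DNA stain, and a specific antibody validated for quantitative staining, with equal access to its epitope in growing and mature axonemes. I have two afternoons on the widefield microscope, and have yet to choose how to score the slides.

The natural readout is old against new flagellum, which means inferring a timetable from a label. That can fail when labelling changes the protein's behaviour in life. C-terminal tagging in this species can make a late protein look evenly distributed, perhaps through loss of its 3′ untranslated region or interference with its partners.

Both routes require an altered gene in a cell that is still building its flagellum. My cells are wild type, and the antibody arrives after fixation, when incorporation has stopped.

So I'll do the ordinary comparison. I'll pick cells with two kinetoplasts and one nucleus, subtract background, and divide the new, posterior flagellum's intensity per unit length by the old one's. Ratios near one will support addition during assembly, and clear old-flagellum enrichment will support later addition.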